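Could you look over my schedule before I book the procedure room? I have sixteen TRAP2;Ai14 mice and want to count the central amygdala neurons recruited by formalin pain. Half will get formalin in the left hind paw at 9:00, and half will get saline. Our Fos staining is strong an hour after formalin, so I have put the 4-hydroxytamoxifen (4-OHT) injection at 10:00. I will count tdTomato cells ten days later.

Counts from a 10:00 dose would probably include many neurons that responded only to being held and pricked. Both events activate the central amygdala, the resulting CreER lingers, and 4-OHT works for hours. Your saline group would reveal the excess without telling you which cells to discount.

Move the dose to 14:00 for both groups. Saline labeling is still raised with a two-hour wait but is near baseline with five, while formalin keeps the region active. Inject 50 mg/kg intraperitoneally, freshly made at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Habituate for five days beforehand and avoid general anesthesia.

The evidence for this exact delay is preliminary, so first try both treatments at two and five hours, plus 4-OHT alone. Keep the delay where saline approaches that baseline and formalin stays high, even if it yields fewer cells.

Compare mice using amygdala density divided by primary visual cortex density, provided treatment leaves the cortex unchanged. Expect late dosing to miss some neurons active only during acute pain.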